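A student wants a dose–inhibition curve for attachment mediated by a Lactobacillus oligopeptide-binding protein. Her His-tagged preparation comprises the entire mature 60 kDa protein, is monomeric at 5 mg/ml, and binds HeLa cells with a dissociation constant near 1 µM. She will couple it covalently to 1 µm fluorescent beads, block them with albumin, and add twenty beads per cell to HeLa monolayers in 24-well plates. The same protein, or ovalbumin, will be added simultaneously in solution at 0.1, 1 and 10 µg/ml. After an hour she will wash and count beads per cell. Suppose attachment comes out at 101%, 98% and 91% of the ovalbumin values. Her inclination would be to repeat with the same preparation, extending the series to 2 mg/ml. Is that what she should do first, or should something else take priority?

The series looks almost flat, but I need it in molar units before reading anything into that. For a 60 kDa protein, 0.1, 1 and 10 µg/ml are about 1.7, 17 and 170 nM. With a dissociation constant near 1 µM, the soluble protein would occupy roughly 0.2%, 2% and 14% of its sites. If attachment simply followed free sites, I would expect about 100%, 98% and 86%. Her values are close to that. The 9% fall may be noise, but she has not yet reached a concentration that tests competition properly.

Could the preparation be at fault? It is the entire mature protein, it is monomeric and it binds HeLa cells, so I have no grounds to suspect a missing domain, aggregation or a tag that prevents binding. Making new protein would address no evident problem.

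Avidity is the more serious concern. Each bead carries many copies and can hold on through several contacts, so half inhibition may need considerably more than 1 µM. But 2 mg/ml is about 33 µM, enough to occupy about 97% of sites, and the competitor is present from the start. It should reach the cells well before most 1 µm beads do, so preincubation would add little. Avidity could shift the curve or leave it incomplete, which is a reason to go higher. Nonspecific sticking could also leave a plateau, but these low doses give no evidence of it, and the extended series is how she would see one.

Is the top dose practical? It is below the concentration at which the protein is known to be monomeric, and, assuming 250 µl per well, it takes 0.5 mg per well. Matched ovalbumin controls for the protein load. A 5 mg/ml stock would, however, make up 40% of the well volume, so its buffer could affect attachment.

I am confident that her inclination is the right first step, though less sure where the midpoint will fall. She should extend the series to 2 mg/ml with the same preparation in roughly threefold steps, keeping the final buffer composition identical across the test and ovalbumin wells.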